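Fat cells kept at 31 °C for twelve days can reach a higher maximal respiration than controls when both are tested at that temperature. Test both at the conventional 37 °C and the extra capacity can disappear from view, for reasons still unknown.

A convention can also flatter. Maize kernels that resist fungal contamination in a standard screen may lose their lead when it is four degrees hotter, probably because their defences falter. Each comparison partly measures how well the test conditions fit the contestants.

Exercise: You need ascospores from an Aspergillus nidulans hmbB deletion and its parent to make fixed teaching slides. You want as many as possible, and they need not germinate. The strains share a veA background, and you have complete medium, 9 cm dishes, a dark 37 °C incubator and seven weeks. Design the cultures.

Solution: Two genotypes will face one protocol, and copying the parent's routine may shortchange the other. Aeration takes the place of temperature here. Customary taping suits the parent but leaves the mutant's cleistothecia tiny and almost empty, as do ordinary unsealed plates, so the job would seem impossible.

The remedy has to be learned: this mutant makes normal-sized bodies on deep, unsealed agar, probably because it needs only moderate oxygen restriction. Pour 40–45 mL per dish, inoculate so that colonies have free edges, and leave the lids untaped. Spores accumulate over four to six weeks while viability collapses. As yours will be fixed, wait six weeks, watching for drying, and collect the few large cleistothecia at the perimeter.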